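Can one protein tell you where a whole complex sits? MPP8 is used to map the gene-silencing complex HUSH, but it also binds the genome with other partners. Its signal can therefore rise while HUSH departs, however many replicates are run. Detecting a shared component cannot identify its owner.

**Worked case**

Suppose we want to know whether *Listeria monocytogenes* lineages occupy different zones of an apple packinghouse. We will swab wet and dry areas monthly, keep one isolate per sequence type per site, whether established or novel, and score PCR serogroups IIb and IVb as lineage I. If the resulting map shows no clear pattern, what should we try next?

The map's categories rest on a marker, and groups that share a marker are merged regardless of their habits. Just as MPP8 can belong to another complex, IIb can belong to another lineage. Lineage I would then appear too widespread, and a real zone preference might be blurred.

Some lineage III strains carry the IIb marker ORF2819, and this lineage can be plentiful in packinghouses. Repeating the PCR would only find the gene again. Whereas HUSH has a defining subunit to measure, lineage calls for phylogeny. Place novel types outside established clonal complexes on a neighbor-joining tree, preferably from core-genome MLST, with references from all four lineages. Then redraw the map, following the tree wherever it contradicts the serogroup.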